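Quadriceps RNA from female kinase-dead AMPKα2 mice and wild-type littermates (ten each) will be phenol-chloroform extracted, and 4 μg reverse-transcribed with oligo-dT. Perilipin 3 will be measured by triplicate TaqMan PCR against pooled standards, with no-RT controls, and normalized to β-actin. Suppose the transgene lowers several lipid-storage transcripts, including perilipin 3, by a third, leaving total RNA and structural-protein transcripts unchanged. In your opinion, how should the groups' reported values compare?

Every perilipin 3 value here is divided by a single reference, β-actin, so any genotype effect on that transcript would pass directly into the result. That deserves a thought in muscle with altered energy signalling. To hide a one-third fall in perilipin 3, β-actin would also have to fall by a third, while a rise would exaggerate the difference.

In the case you describe, however, the transgene lowers lipid-storage transcripts and leaves total RNA and structural-protein transcripts unchanged. β-actin encodes a cytoskeletal protein and belongs to the unchanged group. Equal 4 μg inputs should therefore contain similar amounts of it in both genotypes, and it will do its intended job of correcting for variation in input and reverse transcription.

The rest of the method preserves the difference. Both transcripts are polyadenylated and suit oligo-dT priming, the pooled standards account for each assay's amplification efficiency and put all samples on one scale, and the no-RT controls reveal any genomic DNA contribution. Triplicates should be averaged to give one value per mouse, leaving ten per group.

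I would expect the kinase-dead mice to show a perilipin 3 to β-actin ratio about two thirds that of their littermates, or roughly 0.67 with wild type set to 1.0. That corresponds to perilipin 3 crossing threshold about 0.6 cycles later, with β-actin unmoved. Individual mice will scatter around those means, but the reported reduction will reflect the real one.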